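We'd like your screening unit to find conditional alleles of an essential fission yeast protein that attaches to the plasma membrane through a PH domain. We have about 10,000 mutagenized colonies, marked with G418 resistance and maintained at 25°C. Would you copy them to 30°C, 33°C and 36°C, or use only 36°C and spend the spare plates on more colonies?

Using only the hottest plate assumes that it catches everything the milder ones would. That can fail whenever the test condition also changes the surroundings of the thing being tested, because a stronger stress may call up support that a weaker one does not.

Your protein depends on membrane lipids, which cells remodel as they warm. If that remodelling helps a damaged PH domain, some real mutants would look normal at 36°C and you would undercount your alleles. This is only a suspicion for fission yeast, since the evidence comes from one budding yeast gene in one strain background.

There, full-length boi1 mutants on centromeric plasmids stop growing at 35°C but grow at 37°C, possibly helped by a rise in the lipid PI(4,5)P2. Those temperatures needn't carry over, so we would use all three warm plates, with a 25°C control and a thermometer on each shelf. We would keep every colony that grows at 25°C and fails on any warmer plate. Serial dilutions beside the parent should then show whether any recover with further heating, and we would assign each allele its restrictive temperature from that profile.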